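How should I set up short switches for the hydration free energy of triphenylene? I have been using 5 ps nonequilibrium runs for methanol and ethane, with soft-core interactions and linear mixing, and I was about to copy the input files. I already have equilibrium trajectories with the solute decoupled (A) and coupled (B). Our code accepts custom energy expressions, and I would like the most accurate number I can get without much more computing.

**Best answer:** Triphenylene needs a much bigger cavity than ethane. Under fast linear mixing, water leaves that space too late and gets forced out irreversibly.

You can add feedback by combining your soft-core potentials through enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

Evaluate ΔU = U_B − U_A along both trajectories to get means μ and standard deviations σ. Let the offset travel as E = (1−λ)μ_A + λμ_B, and choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10.

The coupled forces then carry the weight λ/[λ + (1−λ)exp(s(ΔU−E)/kT)]. Because s is negative, that weight rises whenever leftover water keeps ΔU above E, so the water gets pushed out sooner. Do not borrow the customary positive s and fixed offset, which favor the state already lower in energy and can create barriers.

Run both directions, include the offset's motion in the work, and add μ_B to the A-to-B Bennett acceptance ratio result. If the forward and negated backward work histograms barely overlap, go to 10 ps or longer.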